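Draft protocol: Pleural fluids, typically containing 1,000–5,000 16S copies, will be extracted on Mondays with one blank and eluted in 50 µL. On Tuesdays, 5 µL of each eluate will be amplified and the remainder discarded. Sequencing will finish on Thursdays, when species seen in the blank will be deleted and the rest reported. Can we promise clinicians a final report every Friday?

Comments: The timetable depends on one control reaction exposing all the background. Yet material diluted to about a molecule per transfer is hit or miss, and each transfer picks up something different. Minor reagent contaminants are that dilute, at one copy per PCR or fewer, so Friday's reports would include kit bacteria that happened to skip the blank. Discarding the eluates also destroys your means of checking them.

Absence from the blank can't be the test of a real species. Promise Friday only for specimens that can be graded internally, and allow a second run for the others.

1. Freeze the leftover eluates.
2. Split the blank into five before PCR, and confirm a shared dominant contaminant.
3. Remove clusters under 50 reads, and note each control's top five contaminants.
4. In each specimen, take the most abundant of these as the reference.
5. Accept species above it, and omit those below 20% of it. Report those between as likely only if absent from all blanks.
6. Where there is no consistent reference, run replicate PCRs from the frozen eluate, and report only repeatable species unexplained by controls.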